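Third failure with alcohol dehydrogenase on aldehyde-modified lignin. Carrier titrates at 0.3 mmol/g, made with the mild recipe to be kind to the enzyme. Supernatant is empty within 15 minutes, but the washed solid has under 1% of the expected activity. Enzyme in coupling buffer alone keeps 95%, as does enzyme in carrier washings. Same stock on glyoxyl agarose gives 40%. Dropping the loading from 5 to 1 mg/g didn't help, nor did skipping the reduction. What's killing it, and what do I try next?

Most likely the lignin surface itself is unfolding the enzyme, and the mild recipe makes it worse. Sparse aldehydes are kind on an inert backbone like agarose, but on lignin they probably leave more hydrophobic surface exposed, which can do more harm than extra bonds. Such fast uptake suggests adsorption ahead of any aldehyde coupling. The controls clear the buffer, leachates, crowding and reduction, while glyoxyl agarose shows that aldehyde attachment is tolerated.

I'd work through three causes, in this order:

1. Adsorption is denaturing it or separating its subunits. Offer enzyme to unmodified lignin and to carrier reduced beforehand with borohydride. If both bind and kill it just as quickly, the backbone needs covering. Pretreating with 1% PEG 4000 or 0.1% Tween 20 for an hour, rinsing, and coupling at 4 °C in 25 to 50 mM buffer is a cheap try, but glycerol or detergent added during binding is unlikely to help.

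2. Quinones or phenolic groups are attacking cysteines or the zinc, if this is a zinc enzyme. Suspect quinones if the prereduced carrier spares the activity. In that case, reduce the lignin before introducing the aldehydes, and keep coupling near neutral pH with little air, since alkali promotes phenol oxidation.

3. The assay is hiding activity, because lignin absorbs at 340 nm and may adsorb or oxidize the cofactor. This is the quickest check, so do it first. Shake a known amount of NADH with enzyme-free carrier, filter and measure recovery. If recovery is poor, follow the product by GC or HPLC.

For the next real attempt, remake the carrier at about 1.5 mmol/g aldehyde. The best density is uncertain, so compare it with your present batch at 5 mg/g and equal contact time. Judge by activity per gram of washed solid, since both will probably empty the supernatant.

I'd also put a hydrophilic layer on part of the new batch. Coat it with branched polyethyleneimine at 10 mg/mL, pH 10, overnight, reduce with borohydride and wash well. Then adsorb enzyme at the same loading for an hour in 10 mM phosphate, pH 8, provided it is negatively charged there. Polyethyleneimine can bind zinc, so check it against free enzyme first. Crosslink briefly with 0.05% glutaraldehyde only if it leaches over repeated reactions. Grafting glucosamine and oxidizing it with periodate is a covalent alternative.

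Expect modest recovery even then. If denser aldehydes and coating both leave it below about 10%, I'd stay with glyoxyl agarose, or use aldehyde cellulose if the carrier must come from wood.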